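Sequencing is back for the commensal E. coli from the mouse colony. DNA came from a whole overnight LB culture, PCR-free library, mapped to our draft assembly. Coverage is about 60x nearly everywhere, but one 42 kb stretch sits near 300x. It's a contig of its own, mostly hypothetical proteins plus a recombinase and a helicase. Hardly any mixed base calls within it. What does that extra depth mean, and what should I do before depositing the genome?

Most likely it's a prophage that induced in part of the culture, giving about five copies per chromosome. The size and genes fit, and whole cultures include DNA from phage particles. A plasmid or phage-plasmid is next likeliest. Five collapsed chromosomal copies would usually show more mixed bases.

Annotate it with Pharokka or PHASTEST, looking for terminase and capsid genes, then inspect the assembly graph and read pairs at its ends. Links to the chromosome indicate integration, while end-to-end links alone could mean a plasmid or free phage. Confirm junctions by PCR. DNase-resistant copies in filtered supernatant would show particles, and long reads should settle any remaining ambiguity.

Keep the sequence in the deposit, placed once in the chromosome if junctions support that, or otherwise as a separate contig with its depth noted.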